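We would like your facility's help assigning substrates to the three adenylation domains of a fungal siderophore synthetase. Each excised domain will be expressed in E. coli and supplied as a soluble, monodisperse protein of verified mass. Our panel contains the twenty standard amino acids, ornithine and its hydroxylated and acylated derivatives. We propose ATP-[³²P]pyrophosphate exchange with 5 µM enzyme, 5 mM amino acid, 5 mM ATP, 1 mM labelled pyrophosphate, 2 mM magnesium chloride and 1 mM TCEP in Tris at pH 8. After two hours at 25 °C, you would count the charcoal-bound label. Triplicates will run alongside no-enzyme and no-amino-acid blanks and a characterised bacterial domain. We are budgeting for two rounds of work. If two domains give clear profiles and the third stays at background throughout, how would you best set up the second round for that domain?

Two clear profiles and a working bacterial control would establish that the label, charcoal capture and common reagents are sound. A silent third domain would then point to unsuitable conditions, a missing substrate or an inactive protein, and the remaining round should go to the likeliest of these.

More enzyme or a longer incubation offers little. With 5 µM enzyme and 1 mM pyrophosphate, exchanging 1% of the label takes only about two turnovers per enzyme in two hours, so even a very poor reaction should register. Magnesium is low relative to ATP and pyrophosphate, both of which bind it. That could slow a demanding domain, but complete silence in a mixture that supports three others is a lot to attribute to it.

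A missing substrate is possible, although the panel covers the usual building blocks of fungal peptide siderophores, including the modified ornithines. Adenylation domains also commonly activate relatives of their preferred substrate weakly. Even those weak reactions would register only if the adenylate reacted with labelled pyrophosphate to remake ATP. Must a working domain do that? Its job requires only the forward step, so an effectively irreversible domain could be healthy and blank across the panel. Such false negatives have been observed experimentally in a fungal system, though too sparsely to give odds. A longer construct could be just as silent.

The second round is best spent rescreening the existing protein against the whole panel by hydroxylamine trapping, which captures the adenylate directly. A usual mixture contains 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 150 mM hydroxylamine and 75 mM Tris at pH 8, with 15 mM magnesium chloride, which also removes the metal shortage. After 16 hours at 30 °C, add one volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, and read the cleared supernatant at 540 nm.

Subtract a no-enzyme blank for every substrate, and assess those that are already hydroxamates by mass spectrometry. New boundaries become worth pursuing if this assay also finds nothing.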